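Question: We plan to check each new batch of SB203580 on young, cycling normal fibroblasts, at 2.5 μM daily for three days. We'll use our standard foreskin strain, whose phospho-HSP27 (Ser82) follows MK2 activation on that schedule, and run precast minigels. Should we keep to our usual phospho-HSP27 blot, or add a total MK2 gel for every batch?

Best answer: You would be judging an inhibitor by a signal two steps from its target. Such signals mislead when something else keeps them up after the target is shut down, which is a particular risk on moving to different cells. Rothmund–Thomson fibroblasts, for unknown reasons, can retain phospho-HSP27 with p38 blocked, so inhibition there is confirmed by loss of the upper MK2 band.

That problem requires the two readouts to part company. Yours agree in the very strain and schedule you will use, so the extra gel would repeat the answer. Run paired vehicle and drug lysates, probe phosphorylated and total HSP27, and look for the usual reduction.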